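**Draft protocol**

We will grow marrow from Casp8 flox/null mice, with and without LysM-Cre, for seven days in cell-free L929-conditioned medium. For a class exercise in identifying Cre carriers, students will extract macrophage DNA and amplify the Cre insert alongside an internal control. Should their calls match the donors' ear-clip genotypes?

**Comments**

Failed reactions could mimic Cre-negative samples, but the internal control exposes those.

Expanding burdened cells favours any that shed the burden, much as Rhodopseudomonas cultures under kanamycin can apparently consist mostly of plasmid-free bacteria. Here, one excision may kill progenitors early, leaving undeleted macrophages. Flox/flox marrow in 100 ng/mL recombinant M-CSF can give deficient cells without necroptosis rescue, though results are mixed across labs and deletion studies must check.

Your question, however, concerns an inherited insert, which deleted cells and escapers carry alike. Expect matching calls, whichever cells prevail.

1. Grow the marrow as drafted, keeping the same donors and medium.
2. Extract DNA on day 7 and run both amplifications.
3. Score each donor as Cre-positive or Cre-negative.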